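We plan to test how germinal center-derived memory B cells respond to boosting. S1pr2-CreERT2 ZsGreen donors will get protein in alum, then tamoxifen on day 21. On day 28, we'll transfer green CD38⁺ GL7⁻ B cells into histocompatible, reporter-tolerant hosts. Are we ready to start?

Rejection would be most people's worry, but your hosts cover that. My concern is letting one driver define the graft, since overlooked cells that express it will contribute their own behavior. In flies, a driver meant for GABA neurons also hits insulin-producing cells, confusing growth experiments. You could likewise credit germinal centers with recall by cells that never entered one.

S1pr2-CreERT2 also labels activated B cells that become memory directly, even on day 21, and they could be half your graft. Labs disagree on this, so check your donors. Isotype gating wastes genuine cells, and antigen bait can worsen purity.

Add the Vav-tTA/tetO-H2B-mCherry division reporter, making sure the hosts tolerate it too, and give doxycycline on days 18–24. Transfer green memory cells with germinal center-like low mCherry as your test population, and the bright ones into separate hosts.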